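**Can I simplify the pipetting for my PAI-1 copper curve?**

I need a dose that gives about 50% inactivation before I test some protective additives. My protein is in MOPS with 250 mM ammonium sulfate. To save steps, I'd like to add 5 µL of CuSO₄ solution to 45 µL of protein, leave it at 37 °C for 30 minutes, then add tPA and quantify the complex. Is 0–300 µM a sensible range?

**Best answer**

Your mixture would still contain 225 mM ammonium sulfate, and that could flatten the whole curve. This salt preserves active PAI-1, but it also makes it much harder for copper to inactivate. Think of a midpoint near 150 µM at 100 mM salt and beyond 1000 µM at 250 mM. You cannot count on a 10% dilution to bridge that gap.

Change the volumes instead. Keep a 10 µM stock chilled in 100 mM MOPS with 250 mM ammonium sulfate. Start each reaction by adding 10 µL to 15 µL of copper in 17 mM MOPS, already corrected to pH 7.4. That single addition gives 4 µM protein and 100 mM salt.

Widen the range to 5–1000 µM and include a zero. Keep your incubation, use equimolar tPA, and express each background-subtracted band as a fraction of the incubated zero. Interpolate 0.5 on a log copper axis.

My numbers are rough and lightly replicated, so run a 250 mM series too, to see whether dilution works for your batch. Later, include your additives' salt in the total.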